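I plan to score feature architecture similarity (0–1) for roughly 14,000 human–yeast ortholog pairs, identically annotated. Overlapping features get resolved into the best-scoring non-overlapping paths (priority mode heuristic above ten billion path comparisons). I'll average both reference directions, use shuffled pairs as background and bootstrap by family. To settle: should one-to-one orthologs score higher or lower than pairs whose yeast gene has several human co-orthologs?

Let's follow one ancestral protein down both lineages. Its sequence doesn't change while it waits in our pipeline, so the history that matters is evolutionary. If it stays single copy, it must keep doing its old job, and losing a domain is costly. If it duplicates on the human side, its copies can divide the work and gain or shed domains, targeting segments and low-complexity regions. Averaging both directions lets us register both gains and losses.

Could our search miss its best path and make it look more diverged than it is? Priority mode can, but only where overlapping annotations generate over ten billion comparisons, which should be a small minority of long or repetitive proteins. Competing annotations also often describe the same region, so a second-best path usually loses little. As a rough illustration, an error of 0.1 in 5% of a group moves its mean by just 0.005. Reversing the comparison would take large, common errors concentrated among one-to-one pairs, which is unlikely.

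So we should expect one-to-one orthologs to score higher on average, with both classes well above shuffled pairs. The distributions will overlap broadly, because many duplicates keep their architecture, but the co-ortholog pairs should have a heavier low-scoring tail.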